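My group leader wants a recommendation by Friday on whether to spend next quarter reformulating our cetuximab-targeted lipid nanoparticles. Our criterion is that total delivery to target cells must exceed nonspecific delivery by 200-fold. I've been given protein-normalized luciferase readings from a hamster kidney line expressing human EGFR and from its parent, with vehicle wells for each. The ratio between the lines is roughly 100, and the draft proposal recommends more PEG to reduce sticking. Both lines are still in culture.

A quick verdict of failure would count every parental photon as sticking, and could send us off to fix a coating that works. These are hamster cells. Although cetuximab doesn't recognize mouse EGFR, it may recognize theirs, so the denominator could include real targeting. A residual near 1% barely affects a subtraction, but halving it doubles a ratio. That is enough to change our decision.

I need the background with the receptor blocked, so this is my plan.

1. I'll give each line vehicle, particles alone, and particles with excess free cetuximab, in independent repeats.
2. The competitor goes in an hour ahead and stays throughout. I'll try concentrations around 80 µg/mL and use one on the inhibition plateau.
3. Alongside, I'll run an isotype competitor, which shouldn't inhibit, and irrelevant-antibody particles, which should read close to the blocked wells.
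4. I'll normalize to protein and remove each line's vehicle blank, giving U without competitor and B with it. Receptor-dependent delivery is U − B, and its fraction is (U − B)/U.
5. I'll compare U/B in the engineered line with our threshold of 200. If B is too low to quantify, I'll use the quantification limit and report a lower bound.
6. I'll examine parental U − B and stain the parent with cetuximab. A consistent drop plus staining would point to hamster EGFR. I'd need knockdown or knockout to state that as fact.

I shouldn't promise a pass. Support for the hamster explanation is thin and comes from a different kind of delivery agent, and lipid particles may have much more nonspecific uptake. If blocking does nothing to the parent and nonspecific uptake matches between lines, the original ratio stands.

I'll recommend keeping the formulation if U/B reliably clears 200, and reformulating if it falls short with the controls behaving properly.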